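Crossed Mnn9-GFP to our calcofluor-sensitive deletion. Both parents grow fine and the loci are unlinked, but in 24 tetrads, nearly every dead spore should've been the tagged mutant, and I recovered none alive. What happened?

You most likely have synthetic lethality because the tag partly impairs Mnn9. Cells with reduced mannan synthesis can grow well by reinforcing their walls, but your calcofluor-sensitive deletion probably leaves them unable to compensate. You would expect about 24 tagged mutants among 96 spores, so recovering none is not chance.

There are three explanations worth separating, likeliest first.

1. The fusion is partly defective. Spot the tagged parent beside an untagged strain on calcofluor (try 10 to 50 µg/ml) and hygromycin B (25 to 50 µg/ml). Sensitivity, or faster migration of invertase or another heavily mannosylated protein, would support this, although normal results won't exclude a mild defect. A C-terminal tag sits on the luminal catalytic domain, and its cassette also replaces the native 3' UTR, so the simplest fix is a different marker.
2. The double mutant is viable but cannot survive germination. Look at the dead spores under the dissection microscope. Lysed microcolonies suggest wall failure during growth, while single cells are more consistent with a germination problem. Dissect again on YPD with 1 M sorbitol at 25°C and wait a week, since this may rescue either defect.
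3. The cassette disturbs a neighboring gene, or the tagged strain carries a linked mutation. Suspect this if wild-type MNN9 fails to rescue, and remake the strain.

The decisive test is to put MNN9 on a URA3 CEN plasmid into the diploid and dissect again. If double mutants appear only with the plasmid and then fail on 5-FOA, the fusion is responsible and the lethality extends to vegetative growth. If they grow on 5-FOA, the problem was germination.

If you just need to see the early Golgi, choose a marker outside the mannosylation pathway, ideally one already tagged in your mutant. Avoid Anp1, which shares a complex with Mnn9, and Vrg4, which supplies their GDP-mannose. I would start a cross with Yol107w-3×EGFP now. Its tolerability in your mutant and cis specificity are uncertain, so check spore viability and, in wild type, colocalization with Anp1.

If you need Mnn9 itself, add the tagged copy while retaining the native gene. If your deletion impairs Golgi recycling, even a viable fusion may be depleted there, so confirm any loss of puncta with an independent marker. Be wary of rare survivors, which may carry suppressors, a shortened tag or an extra wild-type copy.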